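Pale halos surround Arabidopsis veins that make a bleaching RNA, and are read as evidence of cell-to-cell movement. They can persist in mutants with impaired movement, probably because sap and relatively unaffected channels still deliver the RNA.

Bacteria engineered to put phosphoserine at a stop codon can also seem successful. Without the termination factor RF1, failed insertion adds an ordinary amino acid, so full-length protein accumulates anyway. Both readouts accept output from an unintended source.

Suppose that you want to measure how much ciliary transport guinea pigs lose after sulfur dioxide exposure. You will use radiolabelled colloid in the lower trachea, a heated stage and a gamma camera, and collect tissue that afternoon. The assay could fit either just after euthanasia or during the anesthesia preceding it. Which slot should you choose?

Clearance, too, could have more than one source.

| Readout | Intended source | Alternative |
|---|---|---|
| Bleaching | Local spread | Probably sap and other channels |
| Protein yield | Phosphoserine insertion | Ordinary amino acids |
| Tracer loss | Cilia | Expiratory airflow |

Breathing mice with immotile cilia can clear at about 80% of the control rate, so live guinea pigs may well understate the damage.

Prefer the slot just after euthanasia, because airflow compensates as cilia fail and cannot be removed arithmetically. Confirm death, deposit tracer at once, and record for 15 minutes with the body level at 37°C. Evidence across laboratories is mixed, and this is another species, so check that healthy animals retain nearly their live rate and that animals without working cilia clear almost nothing.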